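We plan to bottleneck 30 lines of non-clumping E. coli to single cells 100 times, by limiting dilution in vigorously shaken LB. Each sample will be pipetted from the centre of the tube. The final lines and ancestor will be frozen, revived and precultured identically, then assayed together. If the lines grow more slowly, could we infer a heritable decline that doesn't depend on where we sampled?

Freezer damage is the obvious worry, but your ancestor gets identical treatment. Always drawing from one place raises a subtler one, since a local sample can omit a distinctive subpopulation. A retina trimmed of its sparsely populated edge, for example, reads as too dense.

That requires lasting differences between places. Agar colonies have them: centre picking gives slower, more stress-tolerant lines than edge picking, probably because the middle starves, so the entire colony needs resuspending.

Your shaken cells continually change places, so the centre of the tube has no population of its own. Keep pipetting as planned. You could report slower growth as a heritable decline, independent of sampling position and consistent with accumulated harmful mutations.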